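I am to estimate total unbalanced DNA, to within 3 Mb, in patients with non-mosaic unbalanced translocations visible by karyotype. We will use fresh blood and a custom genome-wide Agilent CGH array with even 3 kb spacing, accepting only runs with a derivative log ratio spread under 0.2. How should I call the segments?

Noisy DNA is the obvious worry, but the acceptance limit covers that.

I would ordinarily choose a stiff cutoff, such as ADM-2 threshold 8. That rejects candidates unseen, and such rules selectively lose small real cases. Variants on two to five probes often barely pass 6, so I could lose half the true calls. For a variant inventory, I would need permissive calling, a probe amplitude filter and visual review.

But I am adding up lengths, so the missing calls matter only if they contain much DNA. Each covers about 15 kb at most. Even fifty would total just 0.75 Mb, well inside my tolerance, and the translocated segments span thousands of probes. I will call at 8 and sum only segments whose ratios approach a full single-copy change, since long, shallow artifacts can also pass and would inflate the total.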